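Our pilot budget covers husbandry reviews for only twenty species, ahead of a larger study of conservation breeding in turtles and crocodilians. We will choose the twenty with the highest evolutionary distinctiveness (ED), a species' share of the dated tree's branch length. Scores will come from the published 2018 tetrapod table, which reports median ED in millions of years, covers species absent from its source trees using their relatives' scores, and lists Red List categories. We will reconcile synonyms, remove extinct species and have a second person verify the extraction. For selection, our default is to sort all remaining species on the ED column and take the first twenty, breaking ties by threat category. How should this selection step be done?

Sorting is the right operation if every entry in the ED column measures the species' own share of branch length. Reconciling synonyms, removing extinct species and checking the extraction deal with duplicates, ineligible entries and copying errors. Using threat only to break ties is consistent with choosing on distinctiveness, and turtles and crocodilians are scored in the same units.

The column, however, holds two kinds of number. For a species in the source trees, ED comes from its own position. For an absent species, it reflects its relatives' positions. Both appear as median millions of years, and a second reader would confirm either as correctly copied.

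A borrowed score can be high without the species being so distinctive, although published results on the accuracy of such scores are mixed. Suppose a species sits alone on a 60-million-year branch, and an omitted sister diverged from it five million years ago. Borrowing could give both about 60, whereas placing both on the tree gives each half of the shared 55 plus its own five, or about 33. Both are inflated, including the one that was in the tree. Conversely, an omitted ancient lineage whose nominal relatives belong to a recent radiation would inherit a low score and never reach the shortlist.

Such errors might average out in a summary of the whole group, but selecting the top twenty depends on individual values. One high score passed to several relatives could occupy several places, and breaking their ties by threat would not correct it. How many places are affected is unknown until the entries are inspected, but errors of tens of millions of years could readily cross the cutoff. Simply deleting the imputed species would be no remedy, since it would exclude poorly studied species that may deserve selection.

The sort should therefore produce only a provisional list. Mark each turtle and crocodilian score as tree-derived or imputed. Then check the imputed species against dated phylogenetic or taxonomic evidence wherever their placement could change membership, covering those in or near the top twenty, those closely related to a shortlisted species, and any potentially isolated lineage lower down. Take the first twenty after revising those scores and their affected relatives, with unresolved cases labelled as estimates and threat category breaking the remaining ties.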